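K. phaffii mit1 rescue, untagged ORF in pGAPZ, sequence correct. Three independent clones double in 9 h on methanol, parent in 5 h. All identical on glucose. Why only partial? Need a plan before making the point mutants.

Too little Mit1 from the GAP promoter is the likeliest cause. MIT1 is normally strongly induced on methanol, whereas GAP output tends to fall there, so one copy leaves AOX1 and DAS underexpressed. Three matching clones argue against an integration accident, and all may be single copy. A second GAP copy can restore growth, but not the normal response to methanol concentration. I'd rebuild with the native promoter before making mutants, since the wrong dose could hide or exaggerate their effects.

Replace the GAP promoter with the whole MIT1 upstream intergenic region, or about 1 kb if that is longer, and preferably include 300 to 500 bp of native downstream sequence. Linearize at a unique site in the promoter to target the locus, provided the deletion retains that region. Select on 100 µg/mL Zeocin, check both junctions, and confirm single copy by qPCR, checking your GAP clones too.

Compare three clones with the parent, the deletion carrying empty vector and your GAP rescue. Wash glycerol precultures into buffered minimal medium with 0.5% methanol at OD 0.1, use baffled flasks, and fit only exponential growth so that lag doesn't inflate the doubling time. Measure MIT1, AOX1 and DAS1 RNA against ACT1 before the shift and hourly for four hours, which you can do now on the existing strains. Follow supernatant formaldehyde with Nash reagent alongside growth. A brief peak is normal, while persistence suggests an unbalanced pathway.

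- If the native construct gives about 5 h and clears formaldehyde like the parent, use it as your mutant backbone. The RNA will show whether GAP did give too little.
- If rescue stays partial, check the ORF boundaries against current annotation and transcript data, since a perfect sequence can match a truncated gene model.
- If the ORF is complete, suspect the deletion strain. Restore the locus or test an independent deletion to expose a neighboring gene effect or second mutation.
- Harm from excess or mistimed Mit1 is less likely, but suspect it if the GAP construct also slows the parent.

With CRISPR available, making the substitutions directly at the parent's MIT1 locus is cleaner still, especially for a handful of mutants. Either way, test a small C-terminal FLAG tag on wild-type Mit1 now. If it grows normally, build the mutants in that version so a western can distinguish lost function from lost protein.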